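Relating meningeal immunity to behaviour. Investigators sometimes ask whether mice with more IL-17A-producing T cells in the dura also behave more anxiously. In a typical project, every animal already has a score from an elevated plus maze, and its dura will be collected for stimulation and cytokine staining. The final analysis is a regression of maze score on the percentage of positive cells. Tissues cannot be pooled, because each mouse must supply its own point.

Noise in a predictor tends to flatten a regression slope, and percentages based on few surviving cells are noisy. The customary sequence of dissociation followed by stimulation is reported to cost dural cells much of their viability. Therefore, expose the undigested membrane to PMA, ionomycin and brefeldin A for 4 hours at 37°C, and afterwards digest it with collagenase D and DNase I for 30 minutes before staining. Support for this order is qualitative and comes from one laboratory, so first compare live T cell yields from spare duras processed each way.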